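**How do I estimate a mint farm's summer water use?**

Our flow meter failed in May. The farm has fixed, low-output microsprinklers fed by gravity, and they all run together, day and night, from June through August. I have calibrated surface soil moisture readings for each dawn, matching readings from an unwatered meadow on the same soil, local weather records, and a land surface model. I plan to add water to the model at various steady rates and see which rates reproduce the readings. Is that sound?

**Best answer:** Yes. Steady rates cause trouble when the real water arrives in bursts. Bursts can keep modeled soil wetter on average than an equal volume trickled in, so a steady-rate fit makes up the difference with extra water. A gap of 0.01 cm³/cm³ can move the total by 20% or more, and morning watering can be overestimated by about half. Your sprinklers all run day and night, however, so a steady rate describes your farm. Go ahead as planned.

1. Run the model at a few seasonal totals and calculate S = Δmoisture/Δirrigation from the dawn values. Dividing any moisture offset by S gives its approximate cost in irrigation.
2. Compare the model with the meadow readings to find such offsets. Do not rescale the mint readings to an unirrigated run's climatology, since that removes your signal.
3. Split the summer into windows of 16–24 days. Below about 10 days, the starting moisture tends to control the fit.
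4. Draw about 100 amounts per window and simulate each at a constant rate. A range reaching much further above the likely amount than below it turns noise into overestimation, especially in rainy periods.
5. Give each run the weight exp(−Σ(observed − simulated)²/(2σ²)), where the sum covers the window and σ is the standard deviation of the measurement error. Scale the weights to sum to one.
6. Subtract measured rain from the weighted mean water input to get irrigation. Resample the model states by weight to start the next window, and add up the windows at the end.
7. Try recovering known amounts from simulated readings, and use the results to settle the window length. Include a pulsed case to see what a wrong schedule would cost. Judge by seasonal bias, since correlation can be excellent with a bad total.

The sizes I quoted rest on one model at one site, and findings elsewhere are mixed, so let steps 1 and 7 tell you what applies to your farm.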